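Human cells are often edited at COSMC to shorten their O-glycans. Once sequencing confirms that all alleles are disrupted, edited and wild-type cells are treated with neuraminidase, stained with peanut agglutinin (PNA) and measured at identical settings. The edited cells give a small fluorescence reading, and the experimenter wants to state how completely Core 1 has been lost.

Each reading equals background, B, plus Core 1-dependent binding. Making Core 1 requires folded C1GALT1. Losing COSMC removes its main chaperone, but lectin evidence, still limited, suggests that COSMC2 substitutes inefficiently. The knockout reading, K, therefore need not equal B, whatever the sequencing shows.

Deleting C1GALT1 closes both routes, so an identically stained synthase knockout supplies B. With wild-type reading W, residual binding is (K − B) / (W − B). A value reproducibly above zero probably reflects surviving Core 1, without measuring its amount. If COSMC2 is responsible, deleting it too should bring K down to B.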